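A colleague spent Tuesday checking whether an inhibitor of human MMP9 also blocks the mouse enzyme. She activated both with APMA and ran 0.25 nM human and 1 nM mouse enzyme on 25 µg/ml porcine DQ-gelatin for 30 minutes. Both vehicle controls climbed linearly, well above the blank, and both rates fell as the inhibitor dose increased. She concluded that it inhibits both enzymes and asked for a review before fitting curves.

Her reading is sound. Moving between these species becomes a concern on human DQ-collagen IV, where 1 nM human MMP9 gives a usable signal but active mouse MMP9, on limited evidence, gives none. She used gelatin, which both enzymes cleave, and her vehicle controls confirm that each had activity to inhibit. She should proceed with the usual calculation, 100 × [1 − (inhibited − blank) / (uninhibited − blank)], using each enzyme's own vehicle control, and fit percent inhibition against dose. The experiment needs no change of substrate.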